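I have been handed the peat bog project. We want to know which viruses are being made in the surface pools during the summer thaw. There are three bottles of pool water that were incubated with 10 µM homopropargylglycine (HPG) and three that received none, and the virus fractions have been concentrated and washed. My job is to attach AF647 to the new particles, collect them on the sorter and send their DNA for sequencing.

What will limit me is seeing the particles at all. A virion has so little protein that it barely clears instrument noise, so the half-hour click I use for cells could leave most of them invisible.

I will therefore start with six hours, dark and at room temperature, in a closed, nearly full tube, with every solution bubbled with argon. Each 250 µL reaction gets just 0.1 µM AF647-picolyl-azide, plus a fresh mix giving 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine and 25 mm sodium ascorbate (both millimolar). Removing oxygen keeps copper catalytic and should spare the DNA. Scarce dye probably sticks less, but needs the extra time.

Afterward I will wash on 100 kDa filters, add SYBR Gold, chill to 4 °C and sort within 12 hours, gating above an identically clicked no-HPG sample.

I cannot assume that a seawater recipe suits bog water. I will run labeled and control aliquots for both 30 minutes and six hours, read them at fixed settings, and shorten the reaction only if the positives still separate cleanly.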